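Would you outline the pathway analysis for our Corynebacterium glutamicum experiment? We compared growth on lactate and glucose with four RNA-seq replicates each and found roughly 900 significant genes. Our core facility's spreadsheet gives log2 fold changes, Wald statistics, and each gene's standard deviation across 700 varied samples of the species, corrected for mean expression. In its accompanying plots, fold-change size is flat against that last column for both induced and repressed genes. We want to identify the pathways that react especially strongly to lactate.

A quick enrichment run can mistake habitual variability for an exceptional response. This happens when genes that range widely across conditions, a property called transcriptional plasticity, also show the largest fold changes in the experiment. Stress pathways then rise and constrained metabolic pathways sink. The correction is to regress log fold-change magnitude on log plasticity, separately by direction, and build the ranking from the residuals.

Your facility's last column is an estimate of plasticity, drawn from a suitably large and varied collection. Your fold changes are flat against it in both directions. There is therefore no trend to remove, and fitting one would mostly add noise. Use the conventional analysis.

1. Confirm that replicates cluster by carbon source and that positive values mean higher expression on lactate. A reversed contrast would invert every conclusion.
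2. Keep all genes with a valid test statistic, including nonsignificant ones, because ordinary preranked enrichment draws on the whole list.
3. Match gene identifiers to your pathway annotations and resolve duplicates. Exclude very small sets, such as those with fewer than ten measured members, since one operon can dominate them.
4. Sort genes by signed Wald statistic, from highest to lowest, and run preranked gene set enrichment. Choose the false discovery threshold beforehand.
5. Repeat with log2 fold changes, watching for extreme values from genes with few reads. The first ranking emphasizes strength of evidence, while this one emphasizes size of change.
6. Examine the genes driving each hit. Overlapping pathways may owe their scores to the same few transcripts.
7. Report normalized enrichment scores and adjusted P values, and include the facility's plots to show why you made no plasticity correction.
8. Confirm the findings you intend to build on in fresh cultures, using RT-qPCR or a relevant enzyme assay.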